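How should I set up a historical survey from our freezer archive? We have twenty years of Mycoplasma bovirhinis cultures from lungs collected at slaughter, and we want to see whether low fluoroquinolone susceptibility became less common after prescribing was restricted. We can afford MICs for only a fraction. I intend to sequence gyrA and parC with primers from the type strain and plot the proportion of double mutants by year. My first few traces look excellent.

Add a reaction for parC′ before working through the archive. This divergent homolog occurs in most Japanese isolates, usually beside parC, and often bears the only Ser80 substitution. Your primers would still produce excellent wild-type traces. You could lose around half the mutants, and a shift toward lineages mutated in parC′ would look like a policy success.

Find the homolog by querying field genomes with ParC in tblastn, using genetic code 4. Expect about 75% protein identity, and exclude GyrA hits. Make three specific primer pairs giving 450–550 bp products around GyrA codon 83 and codon 80 of each homolog, in E. coli numbering. Anchor their 3′ ends where the flanks differ, and confirm specificity by sequencing products from an isolate with both homologs.

Clone each culture and run all three reactions. Count an isolate as having low susceptibility if it has a GyrA Ser83 change plus a Ser80 change in either homolog. Count it as more susceptible only when all its ParC homologs are unchanged, and repeat the test if neither amplifies.

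The role of parC′ has not been functionally tested, and its frequency may vary by country. Spend your MIC budget on parC′-only mutants, unusual combinations and some isolates predicted susceptible.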